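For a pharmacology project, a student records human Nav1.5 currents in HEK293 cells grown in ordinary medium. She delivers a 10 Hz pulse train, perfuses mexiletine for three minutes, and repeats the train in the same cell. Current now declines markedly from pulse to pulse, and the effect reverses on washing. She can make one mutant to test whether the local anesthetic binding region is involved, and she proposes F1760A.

**Question 1. Is her choice of residue appropriate?**

Yes. F1760A can mislead when the effect under study is a gain in current after many hours of drug exposure. That chaperone-like action of mexiletine persists in F1760A and is lost in Y1767A, so the tyrosine would be the first target in such work. Her cells, however, meet the drug for only three minutes, and their current falls reversibly. She is measuring acute block, for which F1760 is the main determinant. She should make F1760A as proposed.

**Question 2. How should she carry out the experiment?**

She should express wild type and F1760A side by side in several independent transfections. To maintain voltage control, she should compensate series resistance and reduce external sodium, to about 15 mM if currents are large. She should then measure steady-state inactivation and select a holding potential, such as −140 mV, at which both constructs are fully available.

In every cell, she records a control train, perfuses mexiletine until its effect is steady, and records an identical train after a rest. A final wash distinguishes block from rundown.

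Tonic block equals 1 − (first peak in drug / first peak in control). For use-dependent block, she divides the last peak by the first within each train, then calculates 1 − (drug ratio / control ratio). She repeats this at several concentrations and compares the constructs, accounting for cells that share a transfection.

**Question 3. What should she expect, and what would it mean?**

Use-dependent block should be much weaker in F1760A, although some block may remain, especially at high concentrations. Because drug action depends on channel state, she should check that altered inactivation does not account for the difference. She can then accept the usual interpretation that mexiletine's acute block depends on F1760 in the local anesthetic binding region.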